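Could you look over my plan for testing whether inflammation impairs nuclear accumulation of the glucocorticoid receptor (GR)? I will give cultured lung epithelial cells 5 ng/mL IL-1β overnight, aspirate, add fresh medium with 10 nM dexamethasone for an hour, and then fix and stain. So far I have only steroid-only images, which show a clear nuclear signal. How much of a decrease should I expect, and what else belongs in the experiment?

Put IL-1β back in with the dexamethasone. Your aspiration removes the cytokine, and inhibition appears to need both prior exposure and ongoing signaling. An effect that takes all night to develop may be undetectable after an hour without it. Expect roughly 100% of the steroid-only nuclear signal as written, and about 70% with continuous exposure. Adding cytokine only during the challenge should do little.

1. List the contents of the medium in each phase, for your protocol and any you borrow an effect size from. "Sustained" may mean that cytokine was present in both. Predict only from a matching schedule.
2. Run four steroid-treated arms, with cytokine in neither phase, before only, during only, and throughout. Change the medium identically in all of them, and add vehicle and cytokine-only controls.
3. Express each arm as 100 × its nuclear intensity / steroid-only nuclear intensity.
4. Across independent experiments, estimate (continuous − pretreatment only) − (co-treatment only − steroid only). A negative value indicates more than additive inhibition.
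5. Report nuclear and cytoplasmic intensities separately, and measure total GR. Modest receptor loss may contribute, but do not count on it to carry the effect through washout.
6. If persistence matters, vary the delay between washout and steroid. Interpret a null washout result against a continuous arm that shows inhibition.
7. Confirm a decrease by fractionation and immunoblotting, cytokine titration, and reversal with 1 µg/mL IL-1 receptor antagonist.
8. Test function with several genes. Induction of FKBP51, TTP and IRF8 can fall while GILZ and DUSP1 are spared at this steroid dose.

These expectations rest on one cell line and one washout schedule, and the mechanism is unresolved. A small decrease could survive washout, and other cytokines, longer exposures or other readouts may show lasting effects. Your four arms will show what holds in your cells.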